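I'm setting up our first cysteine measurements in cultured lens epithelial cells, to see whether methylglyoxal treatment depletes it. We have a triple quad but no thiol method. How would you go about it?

I'd trap cysteine with N-ethylmaleimide (NEM) during extraction, measure the adduct against isotope-labelled cysteine, and extract parallel wells without NEM. Methylglyoxal binds cysteine partly reversibly, and even mild NEM can pull such adducts apart, so it reports total available cysteine and could hide a fall in the free pool entirely. Free cysteine also oxidises within minutes, so the harvest matters more than the instrument.

Start with six-well plates, roughly half a million to a million cells per well. Rinse quickly twice with cold PBS, since medium is rich in cystine, then add 400 µL of cold 80% methanol containing 10 mM NEM, 10 mM ammonium formate near pH 7 and about 1 µM labelled cysteine. Scrape, leave for 30 minutes on ice, spin and store the supernatant at −80 °C. Keep the pellet for protein normalisation. Acidify only after derivatisation, because acid slows the reaction.

Use an aqueous-compatible C18 column with 0.1% formic acid in water and acetonitrile, running from 2% to 40% organic over about six minutes. Dilute extracts fivefold in water for peak shape. In positive mode, start with m/z 247 to 158 for cysteine-NEM and 433 to 304 for glutathione-NEM, optimising on derivatised standards. The adducts can give two diastereomer peaks, so integrate consistently. Calibrate from about 0.01 to 10 µM, check spike recovery and divert excess NEM to waste. HILIC is better if you also want cystine.

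For the free pool, run plain 80% methanol extracts on HILIC for the stable conjugates cysteine forms with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate (both m/z 194, positive mode). Confirm peaks with standards, made from 2.5 mM cysteine and 1 mM of either triose phosphate for an hour at 37 °C, since carboxyethylcysteine is isomeric. Lower conjugates with steady cysteine-NEM suggest sequestration, provided triose phosphate levels are unchanged. They are relative surrogates, may miss rapid changes and need validating in your cells.

For the pilot, try 0, 0.1, 0.3 and 1 mM methylglyoxal at 1, 4 and 24 hours, with viability alongside, then repeat the useful conditions in at least three independent experiments. Change medium at the same time in all wells, as feeding shifts cysteine, and match pyruvate, which also binds it.

How much NEM reverses methylglyoxal binding is uncertain, so test it on a cell-free mixture with cysteine, and keep extraction times fixed. Measure glutathione too, since glyoxalase depends on it. A day in cystine-free medium makes a good positive control for both readouts.

If LC–MS development stalls, monobromobimane with fluorescence HPLC is a sound alternative, though it may also release bound cysteine.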